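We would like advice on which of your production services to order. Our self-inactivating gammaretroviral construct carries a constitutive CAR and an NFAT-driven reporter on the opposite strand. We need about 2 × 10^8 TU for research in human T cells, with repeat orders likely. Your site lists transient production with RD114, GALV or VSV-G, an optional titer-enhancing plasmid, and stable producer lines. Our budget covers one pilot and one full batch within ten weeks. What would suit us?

We'd recommend transient production with RD114, which transduces activated human T cells well and tolerates concentration. GALV is a good alternative if it already works in your hands, while VSV-G offers little advantage here.

- Ask to split the pilot with and without the titer-enhancing plasmid. Opposing transcripts can lower titer, but NFAT should be fairly quiet in producer cells, so the gain may be small. If your construct already stops antisense transcripts with an intron carrying a polyadenylation signal, an enhancer based on Nodamura B2 might even lower titer, so omit it unless the pilot shows a gain.
- Test the pilot virus on RetroNectin about 48 hours after T cell activation, checking CAR expression and reporter induction.
- Order the full batch by week five, allowing about 3 × 10^8 TU in single-use aliquots.

Save a stable line for when the construct is final and repeat demand is clear, since deriving a self-inactivating producer is unlikely to fit ten weeks.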